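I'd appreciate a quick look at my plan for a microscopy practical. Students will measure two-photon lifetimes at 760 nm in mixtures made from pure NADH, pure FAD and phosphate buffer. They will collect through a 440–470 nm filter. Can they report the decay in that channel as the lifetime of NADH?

Yes, they can. That assignment becomes risky in cells such as keratinocytes, whose NADH-channel lifetime increases at longer excitation wavelengths, probably because keratin emits in the same band. Your mixtures contain just two fluorophores, and FAD emits negligibly at 440–470 nm, so the filter isolates NADH.

Have the students record a buffer blank and the instrument response, keep count rates low enough to avoid pile-up, and fit the decays normally. They should expect a mean near 0.4 ns. Use your planned settings and report the result as NADH's lifetime.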